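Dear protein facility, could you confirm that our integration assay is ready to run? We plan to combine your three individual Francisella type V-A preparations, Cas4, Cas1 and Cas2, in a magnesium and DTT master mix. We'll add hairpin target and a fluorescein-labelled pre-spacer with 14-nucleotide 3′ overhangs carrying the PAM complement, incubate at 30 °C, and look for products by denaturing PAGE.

Thanks for checking. Your master mix asks two consecutive reactions to run with all their components present from the start. That is safe only if nothing needed for the second interferes with the first. If something does, the intermediate never forms, and healthy enzymes look dead.

Your overhangs must be shortened by Cas4 before Cas1 and Cas2 can integrate the DNA. Although Cas1 activates Cas4 in some type I systems, with these separate preparations it shuts the nuclease off, perhaps by binding it or by covering the DNA. You would see no product band, and might discard good protein.

Please take the proteins out of the master mix and let Cas4 work first. Incubate about 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C. Free Cas4 can destroy the substrate, so confirm the dose and time with a pilot, looking for shortened DNA that persists. Then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Alternatively, ask us for a co-expressed, co-purified complex.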